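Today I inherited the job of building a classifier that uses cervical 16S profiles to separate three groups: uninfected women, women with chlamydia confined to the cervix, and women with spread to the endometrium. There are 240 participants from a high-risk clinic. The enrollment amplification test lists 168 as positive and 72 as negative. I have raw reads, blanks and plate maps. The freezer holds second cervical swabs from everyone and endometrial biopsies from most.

The classifier will learn whatever labels I supply, so I first need to know how many of those 72 are really uninfected.

1. I'll estimate the infected share of negatives as p(1−Se)/[p(1−Se)+(1−p)Sp], where p is prevalence, Se is clinical sensitivity and Sp is specificity. At 70% prevalence and near-perfect specificity, sensitivities of 98%, 95% and 90% give about 4%, 10% and 19%. That is roughly three to fourteen women.

2. I'll make sure my reference database can assign Chlamydia trachomatis, then search all 240 libraries. If the number of negatives with reads fits my estimate, missed infection is enough to explain them. I might be tempted to erase those reads because the diagnostic needs far fewer organisms, but it cannot amplify what its swab never collected. Contamination would become my leading suspect if blanks had comparable reads or the reads followed high-burden neighboring wells.

3. For each negative woman with reads, I'll request fresh extractions of her second swab and any biopsy, followed by replicate chlamydia-specific qPCR. I expect most to confirm. That expectation rests on little evidence, so I'll include blanks and women negative by both methods. Similar positivity in those women would undercut the result.

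4. I'll relabel confirmed women as infected and assign endometrial status separately. A supposed control could even belong in the upper-tract group. Anyone whose endometrial status is unresolved stays in infected-versus-uninfected comparisons but leaves the analysis of spread.

5. I'll keep every diagnostic positive as infected. Sequencing can miss a third or more of chlamydial infections, so absent reads clear nobody.

6. I'll check that read abundance rises with qPCR burden among infected women, expecting only a moderate rank correlation.

Then I can train the classifier and rerun it with the enrollment labels to see how much changes. My report should say that finding DNA does not establish viability.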